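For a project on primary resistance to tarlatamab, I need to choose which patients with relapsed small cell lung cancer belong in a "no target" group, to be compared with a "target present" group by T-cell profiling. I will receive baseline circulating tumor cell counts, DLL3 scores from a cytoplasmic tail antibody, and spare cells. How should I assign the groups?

I can't build "no target" from tail scores. Low scorers usually progress, but tarlatamab binds extracellularly, and tumors with abundant negative cells can respond. Either altered splicing conceals the tail while sparing the drug's site, which I favor, or the circulating cells really have little DLL3 while deposits have enough.

I'll restain plentiful negatives in split aliquots with tail and validated extracellular antibodies, alongside control lines. Extracellular positives will join "target present", and double negatives will become "undetected in sampled cells". Until then, I'll label them "cytoplasmic epitope not detected" and leave them unassigned.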